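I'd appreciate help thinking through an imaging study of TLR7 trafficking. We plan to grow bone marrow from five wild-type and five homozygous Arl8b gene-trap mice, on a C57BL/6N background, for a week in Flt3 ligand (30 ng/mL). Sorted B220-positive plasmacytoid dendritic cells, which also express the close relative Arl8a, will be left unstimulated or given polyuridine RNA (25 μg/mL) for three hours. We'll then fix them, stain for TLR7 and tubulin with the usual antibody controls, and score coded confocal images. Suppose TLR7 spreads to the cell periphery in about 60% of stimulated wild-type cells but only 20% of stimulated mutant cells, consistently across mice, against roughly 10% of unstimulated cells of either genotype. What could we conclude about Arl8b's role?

I'll follow one of these cells through the experiment. It develops for a week in Flt3 ligand, is stained and pushed through a sorter, then spends three hours taking up RNA before fixation. Sorting could stress or activate it, and plasmacytoid cells survive poorly in prolonged culture. But the wait is short, and unstimulated cells of both genotypes sit at 10%, so handling alone is not driving much spreading. The wild-type rise to 60% shows that the ligand works and that fixation catches the response.

Next I wonder what the mutant cell really lacks. A gene trap can let some normal transcript through, and Arl8a might increase to cover the loss. Either would tend to preserve transport and shrink the difference. To hide Arl8b's role, that rescue would have to be nearly complete, yet stimulation adds only 10 percentage points in mutants against 50 in wild type. Residual Arl8b or Arl8a could explain the remaining response, but neither explains away the defect.

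Inside the cell, the RNA must reach TLR7, trigger a signal and set its compartment moving along microtubules. Could the mutant simply sense less RNA? Arl8b participates in endolysosomal traffic, so that is possible. Its established job of linking lysosomes to kinesin for outward movement makes transport the likelier explanation, though, and either route would leave the redistribution dependent on Arl8b.

I would conclude that Arl8b is needed for efficient movement of TLR7 to the periphery after polyuridine stimulation in these cells. The mutation removes about four-fifths of the induced response at three hours, and the Arl8a present cannot fully substitute. I would not claim that Arl8b binds TLR7 directly, that the remaining movement is Arl8b-independent, or that interferon output changes, since those are separate questions.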